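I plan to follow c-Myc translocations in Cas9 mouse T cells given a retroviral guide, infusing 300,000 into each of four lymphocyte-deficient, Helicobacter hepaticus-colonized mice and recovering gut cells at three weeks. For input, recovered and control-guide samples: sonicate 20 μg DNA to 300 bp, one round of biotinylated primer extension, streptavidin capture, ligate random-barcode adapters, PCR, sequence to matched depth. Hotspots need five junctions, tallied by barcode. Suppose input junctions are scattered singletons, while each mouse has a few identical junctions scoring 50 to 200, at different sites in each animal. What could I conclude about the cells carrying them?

The obvious reading is that a few translocation-bearing cells expanded into clones in each mouse. Independent repair events rarely give the same junction to the nucleotide, whereas daughter cells inherit it exactly.

PCR jackpotting would undo this if one molecule could be counted 50 to 200 times. Here, though, there is only one round of primer extension, and barcodes are attached before PCR, so amplified copies collapse to one count. Barcode sequencing errors could add a few counts, but should do so in the input too, which gives singletons at matched depth. Differing shear endpoints in the existing reads would also confirm separate templates. Since 20 μg represents roughly three million cells and capture is incomplete, each count implies at least tens to hundreds of related cells.

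A fragile site repeatedly joining to c-Myc would give varied junctions at a locus shared between mice, which is not this pattern. The five-junction threshold flags these sites as hotspots, but each represents one original event.

Expansion does not reveal its cause. T cells proliferate strongly and unevenly in lymphocyte-deficient hosts colonized with Helicobacter, and a responding clone carries along any junction it already has. Different sites in each animal fit that well.

The clonal reading holds: cells carrying these translocations survived and expanded substantially in vivo, although the data do not show that the translocations gave them an advantage.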